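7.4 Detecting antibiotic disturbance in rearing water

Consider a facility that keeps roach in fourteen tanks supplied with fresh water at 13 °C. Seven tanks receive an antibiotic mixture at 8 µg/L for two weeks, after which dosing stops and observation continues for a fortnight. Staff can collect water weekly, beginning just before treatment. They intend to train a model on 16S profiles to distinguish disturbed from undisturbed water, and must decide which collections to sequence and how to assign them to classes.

A water sample should be classed by its own divergence from controls collected that day. Dosing history is a poor substitute. Low concentrations can take two weeks to shift the water clearly, and the shift can fade within a week of washout although fish skin remains altered. Water exchange plausibly removes both drugs and suspended bacteria. Treating all post-dose water as positive therefore puts control-like profiles in both classes, encouraging false alarms and recognition of individual tanks.

Filter and freeze every collection. Sequence both groups from the final exposure day first, followed by the baseline. Choose a washout date next to test fading, or a mid-exposure date to test early detection. Set aside whole tanks for validation, here two per group.

Baseline and control samples are undisturbed. Treated end-of-exposure samples become positives once their divergence is confirmed. Early low-dose samples are uncertain, and those taken a week or more into washout provisionally have no detectable disturbance. Exposure is recorded as a separate variable.

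The decisive step is to verify these labels within each date, in training tanks alone. Calculate Bray–Curtis dissimilarities at equal read depth and run PERMANOVA, permuting whole tanks. Require treated-to-control distances to exceed control-to-control and baseline distances. Washout samples are positive only if this excess persists, and ambiguous sets are omitted.

Interpret significance together with R² = treatment sum of squares / total sum of squares. For two groups totalling n independent samples, chance gives an average of 1/(n−1), or 0.11 for ten tanks. With only three tanks per group, p cannot fall below 0.1.

Finally, train the model and check that scores in the validation tanks rise during exposure and decline afterwards.

These timings rest on sparse evidence, and greater statistical power for skin may explain part of its apparent persistence. Measure them anew for ponds, recirculating systems, therapeutic doses or lingering residues. Control-like water establishes neither complete recovery nor recovered fish.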